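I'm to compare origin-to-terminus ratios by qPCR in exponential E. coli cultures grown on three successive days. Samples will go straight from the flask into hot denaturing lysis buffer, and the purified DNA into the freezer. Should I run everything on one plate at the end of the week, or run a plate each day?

Batching introduces a delay, and material that can still react may be something else by the time it is measured. The fusion protein in respiratory syncytial virus antigen, for instance, changes shape within days in the refrigerator. The corresponding danger in replication work is origins firing after sampling. That can inflate chloramphenicol runout counts, although laboratories' findings conflict, which is why those counts need checking against rifampicin plus cephalexin.

Late firing, however, requires working initiation proteins, polymerases and nucleotides. Lysis destroys that machinery at sampling, and purified, frozen DNA cannot copy itself. Waiting adds no origins, whereas separate plates add run-to-run variation. I'll keep the DNA until the end of the week and use one plate.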